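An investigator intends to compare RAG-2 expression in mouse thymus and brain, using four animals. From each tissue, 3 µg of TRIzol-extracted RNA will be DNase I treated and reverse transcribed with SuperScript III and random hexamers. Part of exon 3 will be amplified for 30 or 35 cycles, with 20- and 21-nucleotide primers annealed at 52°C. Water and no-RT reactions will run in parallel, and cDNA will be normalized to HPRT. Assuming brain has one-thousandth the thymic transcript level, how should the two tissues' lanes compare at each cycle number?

I start from the fact that a thousandfold difference is about ten doublings, or roughly eleven cycles at realistic efficiency. Brain at 35 cycles should therefore resemble thymus at about 24, and brain at 30 should resemble thymus at about 19.

Endpoint RT-PCR was established on reasonably abundant, spliced messages, where product size distinguishes cDNA from genomic DNA and a reference gene tracks input. Does this material have those properties? An amplicon within exon 3 is identical from either template, and a rare brain transcript could be rivalled by a little DNA. But the RNA is DNase treated, and any residue large enough to explain the brain band would give a comparable no-RT band, so that risk is covered.

I also wonder about HPRT, which is relatively abundant in brain. A severalfold difference between tissues would shift the normalized comparison by a cycle or two. That could affect a borderline band, but it cannot erase a ten-cycle gap.

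Then there is the plateau. As a rough estimate, an aliquot of thymic cDNA might hold a hundred thousand RAG-2 templates, leaving about a hundred in brain. At 1.9-fold per cycle, a hundred copies of a short amplicon yield a few nanograms by cycle 30, near the limit of a stained gel, and around a hundred nanograms by cycle 35. Thymus would already be levelling off by 30.

So at 30 cycles I expect a strong thymus band and a faint or absent brain band. At 35, thymus should be little brighter, while brain should show a definite band of the same size, probably still weaker. HPRT should be matched, and water and no-RT lanes blank. The narrowing gap reflects thymic saturation, so the gel will show the direction of the difference, while measuring its size would take a dilution series or qPCR.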